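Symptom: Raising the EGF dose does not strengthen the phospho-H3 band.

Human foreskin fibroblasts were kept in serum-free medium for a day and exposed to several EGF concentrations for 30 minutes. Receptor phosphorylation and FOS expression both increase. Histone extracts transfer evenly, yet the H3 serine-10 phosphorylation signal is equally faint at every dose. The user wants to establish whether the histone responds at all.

**Likely cause:** The added phosphate may be invisible to the antibody. Starved fibroblasts can show their entire detectable response on H3 bearing dimethyl-lysine 9, a neighbor that prevents many S10ph antibodies from binding. More EGF or longer exposures will not overcome this.

**Remedy:** Switch the main readout to an H3K9me2S10ph antibody. Establish its specificity on a dot blot of unmodified, K9me2, S10ph and K9me2S10ph peptides (0.5 and 1 µg), where only the last should react. Repeat the stimulation at 750 pM for 30 minutes, and continue blotting for conventional S10ph alongside it. Use BSA blocking and loads within each antibody's linear range. Calculate each mark's response separately as (signal/total H3) divided by the mean of that ratio in vehicle samples.

**Verification:** Rule out unequal mitotic fractions by cell cycle profiling. A true response should disappear after MSK inhibition with SB747651A (5 µM for two hours before EGF).

**Caution:** This behavior is not consistent across laboratories, and skin cells may differ from lung cells. Examine both readouts yourself, and use mass spectrometry if they remain unclear.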